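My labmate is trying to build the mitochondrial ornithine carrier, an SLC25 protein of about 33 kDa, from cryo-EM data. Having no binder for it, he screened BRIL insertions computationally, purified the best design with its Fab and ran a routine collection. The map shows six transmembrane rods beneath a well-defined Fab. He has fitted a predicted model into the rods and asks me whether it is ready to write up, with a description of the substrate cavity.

Writing this up now would present predicted side chains as observed ones. Even optimized BRIL junctions can flex, leaving the carrier blurred when the Fab drives alignment.

He should borrow the epitope of the published nanobody against uncoupling protein 1, which binds the loop between helices 4 and 5. First he must check that his equivalent loop is similar in length, poorly conserved and tolerant of mutation. If it matters for function, he should stay with BRIL.

Otherwise, he should superpose the structures and swap in the whole segment of about 20 residues, in register and without linkers, also copying neighbors that support the loop or contact the nanobody. Giving the nanobody the Fab-contacting framework residues of TC-Nb4 lets it bind the universal Fab, NabFab. Chimera, nanobody, NabFab and the elbow-stiffening anti-Fab nanobody should all coelute.

Transfer to this carrier is unproven, so he should compare expression and transport with wild type and look for side chains in pilot data. His existing map can check the overall conformation. The borrowed loop is not native structure.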